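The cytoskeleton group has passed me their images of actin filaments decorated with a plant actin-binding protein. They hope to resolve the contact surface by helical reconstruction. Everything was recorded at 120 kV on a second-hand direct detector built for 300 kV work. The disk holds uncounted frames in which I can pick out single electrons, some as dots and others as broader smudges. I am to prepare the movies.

What should one smudge become in the finished image? Ordinarily I would collapse it to its weighted centre. At this voltage, though, a broad mark probably includes charge deposited as the electron scattered back through the sensor, and averaging that in moves the count to the wrong place. If I had to choose one point, I would trust the strongest pixel over the centre.

Since I am writing images, I needn't choose a point at all. A flat footprint carries the same single count with less noise at fine spacings, which is where the contact details lie.

I'll correct the gain, apply a threshold and label the connected regions. Regions of up to four pixels will get sub-pixel centroids. In anything bigger, every pixel will receive one divided by the region's pixel count, however bright it is.

That dividing line is only a starting guess for this camera. Holding filament segments, alignments and electron numbers constant, I'll see at which size the half-map agreement collapses, and whether flat footprints really win there. Then the recounted movies can go into motion correction.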